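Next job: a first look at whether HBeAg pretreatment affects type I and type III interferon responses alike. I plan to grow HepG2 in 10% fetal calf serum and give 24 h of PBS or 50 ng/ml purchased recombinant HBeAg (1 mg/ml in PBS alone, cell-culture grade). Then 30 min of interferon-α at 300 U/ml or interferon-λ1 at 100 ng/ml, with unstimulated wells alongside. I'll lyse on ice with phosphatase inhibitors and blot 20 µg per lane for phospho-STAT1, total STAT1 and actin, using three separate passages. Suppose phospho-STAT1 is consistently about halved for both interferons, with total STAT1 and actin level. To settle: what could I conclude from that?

Level total STAT1 and actin would point to reduced phosphorylation, with no loss of protein or uneven loading. Could something else in the vial be responsible? The stock contains no additives and is diluted 20,000-fold. Even endotoxin at 1 EU/µg would give only 0.05 EU/ml, roughly 5 pg/ml, and HepG2 cells respond weakly to far more, so contamination is an unlikely explanation. The two interferons use different receptors but share JAK1, TYK2 and STAT1, so a common step is a reasonable place to look next.

I could conclude that HBeAg pretreatment dampens early STAT1 activation by type I and type III interferon similarly, by about half, in HepG2 at these doses.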